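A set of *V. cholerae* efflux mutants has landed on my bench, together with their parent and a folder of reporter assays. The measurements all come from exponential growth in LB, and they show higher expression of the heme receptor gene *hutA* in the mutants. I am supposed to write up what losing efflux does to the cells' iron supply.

Measure several Fur targets, with and without *cpxR*, before saying anything about iron. For me, that means assaying *irgA*, *tonB1*, *vibF* and *hutA* in the parent, each mutant and their *cpxR* deletions, then comparing mutant-to-parent ratios under identical conditions.

The folder cannot settle this because *hutA* also answers to envelope stress. With efflux gone, I expect CpxR to lift it while the rest stay put. A real shortage should lift several operons even when CpxR is missing.

Iron rescue would be quicker, but both hypotheses predict a fall. Retained vibriobactin apparently provokes Cpx, and either supplying iron or deleting *vibF* removes the activation.

For supporting controls, I need a *cpxP* reporter and an hour's treatment with around 130 µM dipyridyl, with and without equimolar iron. Chelation can activate Cpx itself, so the deletions get treated too.

If only *hutA* moves and it depends on CpxR, I'll report no evidence of iron limitation in LB. That would leave open both starvation in other media and local iron loss from respiratory proteins.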